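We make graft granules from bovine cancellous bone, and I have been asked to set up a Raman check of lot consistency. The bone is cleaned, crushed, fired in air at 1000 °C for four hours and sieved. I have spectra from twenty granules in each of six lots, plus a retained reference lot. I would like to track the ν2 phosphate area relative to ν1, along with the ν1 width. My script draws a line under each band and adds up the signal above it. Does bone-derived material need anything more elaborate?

Your script is suitable for these granules. The usual reason for doing more with bone is that its organic matrix produces a shoulder around 393 cm⁻¹, on the low side of ν2. When matrix is present, that shoulder has to be given its own Gaussian alongside four phosphate Gaussians, and only the phosphate areas are counted. Four hours in air at 1000 °C burns the matrix away, so your product has no organic contribution to separate.

I would run the check as follows.

1. Remove cosmic-ray spikes and apply the same background correction to every spectrum, including those from the reference lot.
2. Draw the ν2 baseline from the average intensity at 370–378 cm⁻¹ to the average at 495–505 cm⁻¹.
3. Integrate the signal above that line over 375–500 cm⁻¹, keeping the entire phosphate envelope together.
4. Integrate ν1, near 960 cm⁻¹, above a line joining the flat regions on either side. Choose those limits once and store them in the script.
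5. Divide the ν2 area by the ν1 area, and measure the full width at half maximum of ν1.
6. Calculate the mean and spread of both quantities for each lot. Measure the reference on several days to learn how much variation comes from the measurement itself before you set acceptance limits.

Keep the laser, grating, slit and objective unchanged between sessions. Fired apatite has sharp bands, so instrumental resolution can contribute noticeably to the width you measure.

Your retained lot is also the right comparator. Firing makes bone mineral much more crystalline, and relative ν2 area decreases as crystallinity increases. A lower ratio than that of unfired bone is therefore expected. If one lot shifts in both ratio and width, start by examining its furnace record.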